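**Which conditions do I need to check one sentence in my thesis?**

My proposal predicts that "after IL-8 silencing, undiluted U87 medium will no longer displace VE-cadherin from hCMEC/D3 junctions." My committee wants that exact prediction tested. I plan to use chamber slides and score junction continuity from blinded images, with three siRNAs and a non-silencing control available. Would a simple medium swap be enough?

The usual first move is to put the media on as collected and compare the junctions, and here that is the right one.

You would need matched dilutions, starting at 1:20, before claiming that IL-8 has no role, since full-strength tumour medium may obscure the loss of one contributor. Your prediction, though, is specifically about undiluted medium. Whatever happened in a diluted well could neither confirm nor refute it.

Condition serum-free medium with equal numbers of U87 cells, and check by ELISA that each siRNA has depleted IL-8. Put the undiluted media on confluent, starved hCMEC/D3 cells, leaving some chambers in fresh serum-free medium. Fix them all at one time between 5 and 15 minutes, because VE-cadherin is mostly back in place by 30. Stain and image with identical settings, and repeat with fresh batches.

If control medium disrupts the junctions while the knockdown chambers resemble the serum-free ones, keep your sentence. If the knockdown media still disrupt them, write that IL-8 silencing was not sufficient to stop undiluted medium from displacing VE-cadherin.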